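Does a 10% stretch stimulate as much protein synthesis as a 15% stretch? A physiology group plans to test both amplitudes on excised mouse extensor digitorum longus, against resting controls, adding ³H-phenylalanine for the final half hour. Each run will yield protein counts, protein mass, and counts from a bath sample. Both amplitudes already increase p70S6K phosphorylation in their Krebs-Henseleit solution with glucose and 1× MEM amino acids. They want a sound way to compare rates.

Protein incorporating phenylalanine at rate S for t hours accumulates A = S × B × t cpm/mg, where B is bath cpm/nmol. Hence S = A/(B × t).

Phosphorylation appears nowhere in this equation and cannot vouch for S. In supplemented Krebs-Henseleit, stretch can stimulate mTOR while S barely moves. Subtracting resting from stretched rates would then give roughly zero at both amplitudes, falsely suggesting equivalence.

It follows that every group belongs in high-glucose DMEM, which supports the increase. That premise has limited evidence, so first establish that 15% stretch raises S on this rig.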